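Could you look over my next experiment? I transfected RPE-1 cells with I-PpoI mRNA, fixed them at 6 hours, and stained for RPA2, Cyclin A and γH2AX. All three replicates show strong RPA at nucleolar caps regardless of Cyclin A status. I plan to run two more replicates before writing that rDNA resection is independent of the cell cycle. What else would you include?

Images like yours can arise from two responses that start hours apart. S/G2 cells load nucleolar RPA within 2 hours of transfection, while G1 cells join from around 4 hours. By 6 hours they can look alike, and further replicates would just repeat that overlap.

Spend those transfections on earlier samples.

1. Fix at 0, 1, 2, 4 and 6 hours, making 1–2 hours your main comparison.
2. Verify similar early γH2AX in both Cyclin A groups, so that missing RPA cannot mean missing breaks.
3. Count foci within and around nucleoli, since they can precede caps. Set the cutoff with catalytically dead I-PpoI.
4. Plot the RPA-positive share of damaged cells against time for each group.
5. Check that the signal drops with MRE11 inhibition and comes with RPA2 Ser4/Ser8 phosphorylation.

If the curves split and then meet, write that prompt resection depends on stage and that G1 resection follows prolonged exposure. Continued recutting may explain the late signal, but that is untested. Your current slides show only that both groups can accumulate RPA by 6 hours.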